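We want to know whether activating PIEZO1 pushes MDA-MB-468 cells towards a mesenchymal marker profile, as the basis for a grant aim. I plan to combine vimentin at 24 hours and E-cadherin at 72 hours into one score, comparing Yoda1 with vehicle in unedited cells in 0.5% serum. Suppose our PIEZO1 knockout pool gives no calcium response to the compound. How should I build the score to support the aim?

Establish each marker's dependence before combining them. Under these conditions, a pooled knockout abolishes the calcium response but only partly reverses both protein changes, so your score could overstate the evidence for PIEZO1. Outcomes vary among labs, with slow effects often disappearing, so test your pool.

Give knockout and matched control cells vehicle or your working Yoda1 dose in parallel, and measure each protein at its planned time. Leave any remainder unattributed, trying validated null clones before describing it as off-target. Base the aim on the shift that the knockout eliminates.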